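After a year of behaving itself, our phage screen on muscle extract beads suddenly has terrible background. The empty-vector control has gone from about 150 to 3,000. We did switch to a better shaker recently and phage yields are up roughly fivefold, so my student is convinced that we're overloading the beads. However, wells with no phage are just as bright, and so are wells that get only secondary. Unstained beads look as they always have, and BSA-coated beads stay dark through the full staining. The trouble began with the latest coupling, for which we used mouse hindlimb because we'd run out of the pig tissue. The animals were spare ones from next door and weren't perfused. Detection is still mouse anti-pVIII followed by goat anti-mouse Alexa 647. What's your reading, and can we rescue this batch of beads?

Your goat anti-mouse is almost certainly detecting mouse IgG from the unperfused hindlimb, now coupled to the beads. Overloading can't explain it, because secondary alone gives the full background. To confirm, stain old pig beads, if any remain, and the new beads with secondary only, including an Alexa 647 goat antibody against an unrelated species. Only anti-mouse on mouse beads should be bright.

The batch is very likely usable, and I'd try these in order:

1. Drop the secondary and use anti-pVIII directly labelled with Alexa 647. Buy the conjugate or label a carrier-free stock, then titrate it, as the signal may be somewhat lower.
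2. Use rabbit anti-M13 with an anti-rabbit secondary cross-adsorbed against mouse, if you can borrow them.
3. Keep your present reagents, but first block the beads for an hour with unlabelled goat anti-mouse Fab at 20 to 100 µg/mL, then wash. It must be monovalent Fab, since whole IgG would capture your primary. Some background may remain.

Check that the no-phage and empty-vector wells return to around 150 and that a known binder still works, bearing in mind that clones selected on pig may not recognise mouse. Retest any hits called on this batch.

For the next coupling, return to pig, or perfuse the mice and deplete the extract with protein G. You can keep the new shaker.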